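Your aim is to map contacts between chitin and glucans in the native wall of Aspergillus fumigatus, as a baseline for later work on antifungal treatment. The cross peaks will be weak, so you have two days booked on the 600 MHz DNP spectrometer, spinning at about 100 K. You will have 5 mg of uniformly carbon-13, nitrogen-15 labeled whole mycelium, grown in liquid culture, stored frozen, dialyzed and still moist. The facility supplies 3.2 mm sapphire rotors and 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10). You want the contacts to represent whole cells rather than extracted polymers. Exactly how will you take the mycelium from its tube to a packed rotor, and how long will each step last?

I have 5 mg of moist mycelium and 50 µL of a viscous radical solution, and weak cross peaks mean that I need good enhancement throughout the walls. Liquid-grown hyphae form tangled clumps, so simply covering them could leave radical outside and water inside. Those interiors would polarize poorly and could form ice on cooling.

A long soak would help diffusion, but whole cells raise the possibility of nitroxide reduction. Freezing and dialysis should have depleted much of the soluble reductant and metabolic activity, so I see no need to rush the mixing into seconds. Equally, there is little reason to wait overnight when I can open the clumps mechanically.

Would grinding compromise the native wall? The contacts I want span less than a nanometer, while gentle hand grinding separates and breaks hyphae on the scale of micrometers. With no chemical extraction or fractionation, I expect chitin and glucan packing to survive. Leaving the clumps intact seems the greater risk to the experiment.

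The few microliters of water in the sample should dilute the glycerol only slightly once mixed, so the matrix should still form a glass. Drying is therefore unnecessary and could itself alter polymer contacts. The rotor won't hold all the liquid, but it should easily accommodate the solids.

I will thaw the mycelium on ice for ten minutes, then spend a minute transferring it to a small chilled agate mortar and adding all 50 µL of AMUPol solution. I will grind it gently for ten minutes into an evenly wetted paste. Over the next five minutes, I will scrape all the solids into the sapphire rotor, settle them with brief spins and remove surplus liquid. Plugging and capping will take two minutes, and the rotor will go straight into the cold probe. My one check will be to compare carbohydrate signals with microwaves on and off before starting the long acquisition. I am fairly confident in this preparation, although the exact enhancement remains uncertain until that measurement.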